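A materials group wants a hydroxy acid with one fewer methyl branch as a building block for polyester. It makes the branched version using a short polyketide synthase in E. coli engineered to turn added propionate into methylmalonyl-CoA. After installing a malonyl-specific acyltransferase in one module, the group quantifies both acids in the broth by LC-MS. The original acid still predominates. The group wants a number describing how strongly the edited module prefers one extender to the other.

Most people would divide the two titres and call that selectivity. To see what this omits, write the competing production rates, with E as the available module:

Desmethyl rate ≈ k₁ × E × [malonyl-CoA]

Methyl rate ≈ k₂ × E × [methylmalonyl-CoA]

Dividing cancels E. With reasonably steady pools and S = k₁/k₂, we obtain:

Desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA]

One measurement thus contains two unknowns. Propionate enlarges the denominator, while regulation and fatty acid synthesis keep the numerator small. Methyl product can dominate even when S is large.

The remedy is to change the supply. Express the importer MatC and ligase MatB, and provide 20 mM neutralized malonate while holding propionate at 20 mM. Test all four combinations of genes and malonate, checking that the desired acid's own titre increases. Shifts beyond a hundredfold are possible, although few domains have been characterized this way.

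Judge the module under supplementation. A numerical S also requires measuring both CoA pools by LC-MS, and remains approximate because pools drift. Otherwise, report both titres and their ratio with the host and feed.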